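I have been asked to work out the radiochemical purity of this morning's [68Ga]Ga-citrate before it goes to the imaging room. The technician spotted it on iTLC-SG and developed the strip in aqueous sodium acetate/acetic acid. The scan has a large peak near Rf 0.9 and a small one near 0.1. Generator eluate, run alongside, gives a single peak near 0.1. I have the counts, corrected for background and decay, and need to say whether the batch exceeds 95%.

Could the large peak include free gallium? That can happen on cellulose paper in aqueous acetate, where some free gallium may travel with the citrate and inflate purity. These strips are iTLC-SG, however, on which it stays near the origin. Laboratories report mixed results, so the thing to check is our own eluate strip, and that shows nothing in the product region.

I can integrate as usual. I will divide the scan around Rf 0.5, calculate 100 × product counts / total strip counts, and compare the answer with 95%.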